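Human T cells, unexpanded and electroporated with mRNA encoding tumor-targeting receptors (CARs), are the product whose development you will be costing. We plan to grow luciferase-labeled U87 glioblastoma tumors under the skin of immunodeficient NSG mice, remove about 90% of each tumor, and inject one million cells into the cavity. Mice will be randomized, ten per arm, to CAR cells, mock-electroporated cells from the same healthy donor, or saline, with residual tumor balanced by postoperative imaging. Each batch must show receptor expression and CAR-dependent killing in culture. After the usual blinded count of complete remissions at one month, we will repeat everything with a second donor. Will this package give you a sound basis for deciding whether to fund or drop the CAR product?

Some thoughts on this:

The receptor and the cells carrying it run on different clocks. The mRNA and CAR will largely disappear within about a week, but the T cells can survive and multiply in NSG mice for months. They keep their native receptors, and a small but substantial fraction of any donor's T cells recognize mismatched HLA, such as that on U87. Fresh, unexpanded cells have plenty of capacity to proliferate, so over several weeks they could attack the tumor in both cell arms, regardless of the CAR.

What room would that leave for the CAR to show a benefit at one month? You are placing a million cells directly beside a tenth of a tumor. If mock cells can clear that remnant, both arms will finish in remission, and I could drop an active product. A second mismatched donor might simply repeat the tie.

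How often this occurs cannot be calculated from your design and has had to be measured experimentally. Unexpanded mock cells tend to clear most such remnants within a month, although the evidence is sparse and alloreactivity is only a suspected cause. The CAR's best chance to stand apart is the first week, while it is still expressed.

I would not decide funding on the remission count. Image after surgery and every two days through day 8, and make the change in log bioluminescence against same-donor mock cells primary, with remission secondary. Pilot each donor in a few mice to see when mock regression starts before fixing that window. I am fairly confident this gives a sounder comparison.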